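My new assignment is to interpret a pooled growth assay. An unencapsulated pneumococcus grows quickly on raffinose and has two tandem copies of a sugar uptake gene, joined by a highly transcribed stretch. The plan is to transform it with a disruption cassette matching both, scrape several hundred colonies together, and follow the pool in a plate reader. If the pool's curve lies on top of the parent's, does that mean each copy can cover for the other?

I could not read it that way. Hundreds of colonies feel like a guarantee that both mutants are present, but in this kind of pneumococcal duplication every transformant can carry the cassette in copy one and keep its phenotype. That happens at patA, and the reason for the one-sided recovery is unresolved. I don't know whether our locus does the same, and a pooled curve cannot tell me. Even in a real mixture, fast growers could hide slow ones.

So I need individual clones before anything is scraped. I will take about a dozen from several independent transformations and run copy-specific and junction PCRs, using parental DNA as the control. Double insertions and clones without the junction get dropped. The rest go into separate wells, labeled by the copy disrupted.

With both classes in hand, I can compare their curves directly. If copy two is never hit, I will try a homology arm unique to its position, though that may fail. Meanwhile, normal curves from copy-one mutants go into my report as evidence about copy one alone.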